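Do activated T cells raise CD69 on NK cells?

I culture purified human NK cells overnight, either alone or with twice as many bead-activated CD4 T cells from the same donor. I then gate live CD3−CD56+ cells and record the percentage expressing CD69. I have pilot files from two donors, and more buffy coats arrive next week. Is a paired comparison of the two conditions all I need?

Label the purified NK cells with CFSE before mixing, and count live, single CFSE-positive cells as your NK population in both conditions. NK cells pick up CD3 from activated T cells and can also stain dimly for CD4. Your gate could therefore discard anywhere from a twentieth to two fifths of them, in mixed wells only. Those are probably the cells that made contact, so you may underestimate CD69 induction. That bias is inferred, so compare both gates in next week's labelled cultures, and run your paired comparison on the dye-gated values.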